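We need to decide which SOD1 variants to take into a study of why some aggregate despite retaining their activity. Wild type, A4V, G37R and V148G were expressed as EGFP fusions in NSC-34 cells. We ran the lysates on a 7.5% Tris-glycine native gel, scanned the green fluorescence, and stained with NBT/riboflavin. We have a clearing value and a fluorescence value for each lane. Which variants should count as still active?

NSC-34 cells make their own mouse SOD1, which runs too close to SOD1-EGFP on this gel for accurate densitometry.

Let F be fusion fluorescence and a be activity per unit fluorescence. The fusion produces clearing aF. Overlapping host enzyme adds clearing H but no fluorescence, so within the linear range:

Measured ratio = (aF + H)/F = a + H/F.

The relative error, H/(aF), grows as expression or activity falls. If H equals aF, the estimate doubles, so a defective variant could enter your study as active.

Remove H by repeating the experiment with SOD1-tdTomato, which separates well enough to quantify. The evidence is qualitative, from one cell line and gel system, so confirm that untransfected and inactive G85R-tdTomato lanes show no clearing at the fusion positions. Scan and stain the same gel at a loading where both signals are linear. Divide background-subtracted fusion clearing by matching fluorescence, using the same oligomeric species throughout, and normalize to wild type. Select variants from those values, and keep EGFP for imaging aggregates and denaturing immunoblots.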